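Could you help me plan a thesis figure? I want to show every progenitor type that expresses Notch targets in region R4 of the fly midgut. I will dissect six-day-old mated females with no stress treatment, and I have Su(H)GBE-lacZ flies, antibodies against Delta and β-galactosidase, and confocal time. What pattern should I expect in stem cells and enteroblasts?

With that stock, expect labelled enteroblasts and blank stem cells. Your figure would be incomplete, because the stem cells have weak Notch-dependent target expression that the construct misses.

Obtain E(spl)mβ-lacZ for the main panel. Enteroblasts will be strong and stem cells much fainter, so assign stem cell identity by Delta. Use DSHB anti-Delta at 1:300 and Cappel anti-β-galactosidase at 1:6,000. Photograph reporter-free R4 without changing the settings, and show some solitary stem cells, where a neighbour's glow cannot explain the label.

Add a panel testing whether Notch RNAi eliminates the faint staining. With a temperature-controlled progenitor driver, cross at 18°C, then give adults aged 3 to 5 days a further 7 days at 29°C, alongside controls without RNAi. Expect stem-like tumours, whose cells differ from normal stem cells in state and surroundings. Staining that persists despite effective knockdown should not be attributed to Notch.

Avoid presenting brightness as a scale of current signalling. If knockdown clears the faint label, caption it "Notch-dependent expression".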